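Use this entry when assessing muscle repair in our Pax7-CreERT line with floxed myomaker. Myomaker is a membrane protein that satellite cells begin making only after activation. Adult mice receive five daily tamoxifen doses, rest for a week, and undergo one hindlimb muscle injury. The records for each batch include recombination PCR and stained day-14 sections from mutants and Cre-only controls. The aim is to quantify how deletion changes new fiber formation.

These sections come from cells that lost the gene while resting and were then activated by injury.

1. Consider whether resting cells already held the protein. CaMKII may persist there for three months or longer, which calls for a depletion injury, full regeneration, and verified loss before a second, measured injury.
2. Keep the single injury for this line. Deletion precedes myomaker production, so there is no stored protein to clear.
3. Confirm efficient recombination, because unrecombined cells can still repair muscle.
4. Compare regenerated fiber number and area per mouse across whole sections, because damage is uneven.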